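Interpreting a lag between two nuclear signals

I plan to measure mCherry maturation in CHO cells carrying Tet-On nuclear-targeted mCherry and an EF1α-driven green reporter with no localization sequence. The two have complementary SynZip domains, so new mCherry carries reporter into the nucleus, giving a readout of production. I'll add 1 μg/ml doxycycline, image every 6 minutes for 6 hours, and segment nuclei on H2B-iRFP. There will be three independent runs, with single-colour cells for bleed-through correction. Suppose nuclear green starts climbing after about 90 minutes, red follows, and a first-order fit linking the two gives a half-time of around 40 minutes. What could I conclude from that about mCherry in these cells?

I'll follow one mCherry molecule. After doxycycline arrives, its transcript has to be made, exported and translated. The new protein folds, its SynZip catches a green partner from a pool that has mostly matured already, and the pair enters the nucleus within minutes. Nuclear green rises at that point, but the mCherry generally stays dark until its chromophore finishes forming. Both signals share the induction wait, so the gap between them mainly reflects maturation. Time spent maturing before import is short compared with 40 minutes.

Could doxycycline move the green signal by itself? From the reporter's side, little changes when the drug arrives. EF1α has no tet operators, and the protein has no doxycycline-responsive localization domain. The cell is seeing a routine dose, whose effects on mitochondria and growth generally take much longer to matter. To mimic recruitment, the drug would have to noticeably enlarge or redistribute a large, stable protein pool within 90 minutes. I find that unlikely, while the timing fits Tet-On induction well.

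I also wonder whether an mCherry made in the fifth hour still finds a free partner. If the pool ran out, green would level off while production continued, distorting the fit. A strong EF1α-driven pool makes that unlikely early on, and I would see it in the existing images as drained cytoplasmic green, with a half-time that changes when late frames are dropped. Nothing described points that way.

I would conclude that mCherry matures with an effective half-time of about 40 minutes in these CHO cells under these imaging conditions, corresponding to a rate constant of about 0.017 per minute. That is a plausible value, summarizing several chemical steps as one. The initial 90 minutes reflects induction and the build-up of detectable protein, and is separate from maturation.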